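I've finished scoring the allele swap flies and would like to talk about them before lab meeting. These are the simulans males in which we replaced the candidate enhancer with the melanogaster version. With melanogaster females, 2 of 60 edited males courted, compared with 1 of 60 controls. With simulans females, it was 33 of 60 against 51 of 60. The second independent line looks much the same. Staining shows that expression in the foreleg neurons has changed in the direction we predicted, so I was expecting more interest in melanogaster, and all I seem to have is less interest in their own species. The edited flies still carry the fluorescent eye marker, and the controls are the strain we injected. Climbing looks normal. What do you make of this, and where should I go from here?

My first suspicion is that the edited males court less because of the marker or their genetic background. The drop from 85% to 55% is convincing, but your controls differ by more than the enhancer. The second line argues against a stray mutation, although it shares the marker, and normal climbing says little about vision or sexual motivation.

I'd consider these explanations, in this order:

- The marker cassette may affect vision or nearby gene expression. Excise it if your design allows, or compare with a simulans enhancer replacement carrying the same cassette. Repeat the staining afterwards.
- The lines may share background differences from the crosses used to establish them. Backcross to the injected strain for about five generations and compare homozygous edited and unedited siblings.
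- The swap may really weaken the response to simulans females. That would be an interesting result, and it should survive both fixes.

The quickest clue is to test edited and control males with simulans females under white and dim red light, although simulans courts poorly in darkness, so this only helps if controls keep courting. Also check any existing videos. Trouble tracking the female suggests vision, whereas tapping and then leaving suggests pheromone sensing. Males with the same marker at an unrelated site would be another useful comparison.

As for melanogaster females, 2 versus 1 of 60 gives no sign that the swap is sufficient, but could hide a partial effect. Their 7,11-heptacosadiene strongly inhibits simulans males, and known species differences in its processing lie in the brain. Rejection probably rests on other cues too, so one enhancer could shift preference without overcoming it. Try F1 hybrid females, which carry the pheromone but are less strongly rejected, alongside simulans females. To breed them, confine melanogaster virgins a few hours old with twice as many week-old simulans males. Check first that your controls court F1s sometimes but clearly prefer simulans. You can also perfume simulans females with three or four doses plus a solvent control, using about 40 to 60 males per genotype and dose, scored blind. In either test, compare targets within each genotype, since your edited males may court less overall. Less suppression relative to their own baseline than in controls would support your prediction.

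At lab meeting, I'd say that expression shifted as predicted, rejection of melanogaster remains but could mask a preference shift, and the reduced conspecific courtship awaits a marker control. Start the excision and F1 crosses now.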